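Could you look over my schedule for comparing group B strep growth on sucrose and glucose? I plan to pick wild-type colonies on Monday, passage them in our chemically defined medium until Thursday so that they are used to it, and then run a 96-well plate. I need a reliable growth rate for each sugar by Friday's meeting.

Drop those passages. Defined medium can enrich mutants of the fatty acid synthesis repressor FabT within one to three overnights, so Thursday's cells might no longer be wild type. Grow three colonies separately overnight in Todd Hewitt, then subculture in the same broth to OD600 0.4. Wash twice in sugar-free defined medium and start the plate at 0.05. Let the cells adjust there, leaving the first one or two doublings out of your fit. Finally, sequence *fabT* from the bulk inoculum and each endpoint culture, watching for mixed peaks.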